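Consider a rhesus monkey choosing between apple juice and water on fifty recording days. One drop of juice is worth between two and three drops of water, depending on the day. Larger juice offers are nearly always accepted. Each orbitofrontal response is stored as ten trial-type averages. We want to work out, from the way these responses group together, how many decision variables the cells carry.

Accepting large offers makes offer value correlate with chosen value. Model each response as one variable, scaled and offset, plus noise. After centring and unit scaling, variables with correlation r lie √(2(1 − r)) apart. Changing preferences shift chosen value, widening its cluster. When width approaches separation, clusters merge, and one variable can match them better than two. Maximising adjusted mutual information between clusters and nearest-variable labels therefore tends to undercount. So count by regression, adding variables while each explains at least another 5% of responses, and use the matching score to rank subsets of that size.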